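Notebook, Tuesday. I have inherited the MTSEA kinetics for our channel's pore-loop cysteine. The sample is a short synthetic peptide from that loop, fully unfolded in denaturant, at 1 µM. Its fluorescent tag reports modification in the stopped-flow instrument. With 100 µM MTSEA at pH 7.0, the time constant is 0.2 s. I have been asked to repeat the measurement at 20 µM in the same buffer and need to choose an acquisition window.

I should scale the time constant inversely with concentration. Fivefold less MTSEA takes it from 0.2 s to 1 s, so a 5 s window will capture about 99% of the reaction.

Would anything spoil that prediction? In an intact channel exposed to millimolar reagent, I would worry that modification was nearly saturated, perhaps with bound reagent waiting for a slow conformational change to uncover the cysteine. That would put a floor under the time constant, and dilution would slow things less than expected. My sample is a short, unfolded peptide, however. It has no pore to hold reagent and no folded structure to hide the thiol. The pH is also unchanged, so the thiolate and charged reagent fractions stay the same.

I can therefore use k = 1/(τC), which gives an apparent rate constant of 5 × 10⁴ M⁻¹ s⁻¹. At 20 µM, reagent remains in twentyfold excess, enough for pseudo-first-order analysis. I will dilute it fresh, record for 5 s, and fit a single exponential as usual.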